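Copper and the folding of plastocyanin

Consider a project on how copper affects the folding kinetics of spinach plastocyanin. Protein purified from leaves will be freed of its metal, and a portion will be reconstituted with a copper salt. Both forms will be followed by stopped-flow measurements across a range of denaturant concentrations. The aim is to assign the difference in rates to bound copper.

That assignment assumes that removing and replacing copper changes nothing else. The assumption fails for human SOD1, which loses most free cysteine labeling when stripped with EDTA in acid and reloaded with zinc and copper salts. Plastocyanin need not behave likewise, but a copper count cannot settle the matter.

Keep some untreated leaf protein, and measure metal occupancy and thiol labeling in all three forms. Maleimide-PEG labeling under denaturing conditions, followed by SDS-PAGE, is worth adapting. Plastocyanin's cysteine is a copper ligand, so bound metal can itself hinder labeling. Unfold every sample identically with a chelator present, and establish that untreated protein labels before interpreting a weak shift elsewhere.

Next compare the kinetics of reconstituted and untreated protein. If they differ, remove the copper again, verify its loss, and repeat both labeling and kinetics beside the original apoprotein. A difference that persists between these two metal-free samples points to the preparation.

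Use reconstituted plastocyanin if its labeling and kinetics match the leaf protein. Otherwise, use the leaf protein and state its copper occupancy.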